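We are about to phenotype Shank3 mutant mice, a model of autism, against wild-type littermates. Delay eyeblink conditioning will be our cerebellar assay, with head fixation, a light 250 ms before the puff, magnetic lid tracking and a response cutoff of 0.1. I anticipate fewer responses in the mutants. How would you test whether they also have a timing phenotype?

Your latencies will come from whatever crosses the cutoff: learned blinks and, informal observations suggest, small chance movements. Those could perhaps mimic mistiming in poor learners.

Plot size against latency, then model latency with and without trial amplitude. Since adjusting might obscure a true phenotype, also run identical detection on stimulus-free periods not preselected for stillness, and divide that rate by the cued rate.

If mutants have proportionally more chance detections and adjustment reduces the difference, lead with it and show both. If the models agree or chance detections are rare, keep the unadjusted result.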